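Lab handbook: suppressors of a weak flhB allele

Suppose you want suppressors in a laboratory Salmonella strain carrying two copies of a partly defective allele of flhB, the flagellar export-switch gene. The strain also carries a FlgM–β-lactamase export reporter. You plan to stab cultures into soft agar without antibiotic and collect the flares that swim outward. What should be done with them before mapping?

Most people would purify the flares and map them directly, which is right here. Ampicillin selection for this reporter in Salmonella lacking the rod and hook also yields nonflagellar secY mutants. Your selection demands swimming, which reporter leakage into the periplasm cannot provide.

1. Keep one flare per independent culture, to avoid siblings.
2. Streak for single colonies, because flares can contain mixed populations.
3. Map and sequence the suppressors straight away, since their movement already demonstrates working flagella.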